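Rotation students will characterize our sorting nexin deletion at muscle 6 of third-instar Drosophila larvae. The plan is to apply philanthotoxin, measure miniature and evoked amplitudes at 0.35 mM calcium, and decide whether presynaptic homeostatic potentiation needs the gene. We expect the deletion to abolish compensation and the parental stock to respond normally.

1. Follow any block at 0.35 mM calcium with recordings at both 0.35 and 1.5 mM. Occasionally a mutant induces potentiation but expresses it only in higher calcium, so the planned assay alone could make a dispensable gene look essential.

2. At each concentration, test deletion and parental larvae with and without philanthotoxin (15 μM, 10 minutes). Each needs its own untreated baseline, because reduced release may appear only in high calcium.

3. Use two-electrode voltage clamp and HL3 with 10 mM magnesium for all eight groups. This leaves calcium as the only changed recording condition and avoids nonlinear summation.

4. Divide mean evoked by mean miniature amplitude, then compare each treated group with its baseline. The quotient is quantal content, which doubles when a synapse fully offsets halved miniatures.

5. Give the calcium range with your verdict, because the answer can depend on it. Provided the parental stock compensates, call the gene required for failure at both concentrations, and describe recovery at 1.5 mM as a calcium-sensitive defect.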